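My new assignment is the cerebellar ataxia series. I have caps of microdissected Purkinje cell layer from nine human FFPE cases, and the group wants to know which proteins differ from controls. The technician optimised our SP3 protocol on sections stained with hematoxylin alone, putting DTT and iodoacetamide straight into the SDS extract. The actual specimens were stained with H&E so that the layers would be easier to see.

The real specimens contain eosin, and the optimisation slides did not. A nuclear stain alone tolerates reduction and alkylation in the extract, whereas H&E tissue can forfeit as much as 80% of its peptide yield. Our optimisation therefore tells me little about these caps.

I will leave both reagents out during de-crosslinking and get the protein clean first. Each cleared extract gets 200 µg of beads, acetonitrile to about 70%, and 10 minutes of shaking. After discarding the liquid, I will wash in 70% ethanol, repeat that, and finish with acetonitrile. The beads then go into 80 µL of 50 mM ammonium bicarbonate. This is where I add DTT to 10 mM for 45 minutes at 50 °C, cool, and add iodoacetamide to 20 mM for 45 minutes in the dark at 22 °C. Trypsin follows.

Neither the mechanism nor the size of the loss is firmly established. Before opening a cap, I will try both sequences on spare cerebellum from several donors, with and without H&E. I want total peptide by fluorescence, because equal-load injections would conceal any shortfall.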